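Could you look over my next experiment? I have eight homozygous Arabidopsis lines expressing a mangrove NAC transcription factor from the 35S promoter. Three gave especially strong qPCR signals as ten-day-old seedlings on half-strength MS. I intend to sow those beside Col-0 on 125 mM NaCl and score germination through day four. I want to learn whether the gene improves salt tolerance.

Keep all eight until you have measured them on salt. A 35S transcript that is plentiful on MS can dwindle under stress, so your favourites might have little left when the seeds need it.

Sow each line and Col-0 with and without 125 mM NaCl, and extract RNA at 48–72 hours from at least three independent pools of each. Because salt slows development, consider also giving stage-matched seedlings 24 hours of salt or mock treatment.

Subtract the mean Ct of salt-stable references from the transgene Ct to get ΔCt. Base your choice on the salt plates, taking the smallest ΔCt values first. Also calculate the fraction retained, 2^−(ΔCt on salt − ΔCt on MS), and compare any fall with replicate variation.

Replace a line if it alone drops. If several drop, unchanged germination would not rule out protection. In that case, test an unrelated reporter with your promoter and terminator. Should it stay steady, search your transcript for matches to stress-induced Arabidopsis microRNAs and consider synonymous changes there. That mechanism is unproven, so confirm that any recoded transcript persists on salt, with the original lines and Col-0 alongside.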